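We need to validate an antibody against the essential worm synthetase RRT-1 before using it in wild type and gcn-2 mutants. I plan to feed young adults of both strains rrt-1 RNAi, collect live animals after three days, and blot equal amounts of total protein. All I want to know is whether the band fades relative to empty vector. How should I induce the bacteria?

Larval arrest is the common worry with essential genes, but you are starting with adults. The other thing I notice is a vital enzyme being depleted in strains of unequal resilience. Severe depletion can hide that inequality, probably by outstripping the protective pathway. For a survival comparison you would titrate from 0.25 mM IPTG, because 1 mM can make these two strains die equally early.

Your worms might well do so if you kept them. However, you will harvest them alive, and their eventual lifespans cannot change which protein the antibody binds. Greater depletion simply makes your answer clearer. Use the standard 1 mM IPTG for 2–4 hours, seed ordinary RNAi plates, and treat the empty vector identically.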